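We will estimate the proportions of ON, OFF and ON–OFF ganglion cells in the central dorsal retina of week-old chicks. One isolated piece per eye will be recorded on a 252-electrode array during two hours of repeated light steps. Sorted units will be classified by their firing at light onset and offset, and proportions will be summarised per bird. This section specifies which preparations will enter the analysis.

Eligible pieces will have a fully rounded outline and contain only retina that never folded. The target width is 2–3 mm, but smaller pieces will be accepted to exclude folds. We will not maximise unit counts with large notched squares, because corners tend to initiate spreading depression in chicks, making responsive cells appear unresponsive throughout the piece. Orientation will be drawn instead. Since the benefit of rounding is unquantified, we will also compare early and late responses, exclude recordings with an advancing milky front, and log each front's origin.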